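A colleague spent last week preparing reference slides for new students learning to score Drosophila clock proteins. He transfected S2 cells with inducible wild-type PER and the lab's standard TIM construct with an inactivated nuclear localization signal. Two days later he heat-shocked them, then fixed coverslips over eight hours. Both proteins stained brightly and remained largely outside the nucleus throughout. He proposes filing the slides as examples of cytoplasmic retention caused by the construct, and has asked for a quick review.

His interpretation is reasonable, and the slides suit their purpose. Poor entry in S2 cells deserves a second look when the proteins ought to be importable. If wild-type PER and TIM arrive late and in only some cells, the subline may have insufficient importin α1. Parallel transfections with full-length importin α1 or empty vector are then needed before anyone ranks variants or speaks of a timer.

The deciding detail is that his TIM has no working nuclear localization signal. PER relies on TIM to carry it through this pathway, so both should stay outside however much importin is available. Supplying more would not be expected to alter these slides.

He should finish with the normal checks. He can use the DNA counterstain to locate nuclei, select cells expressing both proteins, and have a second reader classify at least 100 per coded coverslip as cytoplasmic, uniform or nuclear. He should then label each slide with its constructs, subline and fixation time, and file the set as the cytoplasmic reference.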